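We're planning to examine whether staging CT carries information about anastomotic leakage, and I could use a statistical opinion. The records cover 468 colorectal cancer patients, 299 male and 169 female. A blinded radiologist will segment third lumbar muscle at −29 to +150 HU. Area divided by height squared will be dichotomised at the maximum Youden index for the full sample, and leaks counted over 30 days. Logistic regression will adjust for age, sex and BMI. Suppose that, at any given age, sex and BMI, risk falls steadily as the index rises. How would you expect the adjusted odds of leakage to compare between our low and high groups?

Logistic regression with these covariates effectively compares low- and high-index patients of the same age, sex and BMI. Wherever the threshold falls, those below it have less muscle than otherwise similar patients above it, and so, on your assumption, a higher risk.

A single cut-off might seem troubling because women generally have less muscle and will be overrepresented in the low group. To mislead you about direction, it would have to let a sex difference in leakage pass for a muscle effect, and adjusting for sex deals with that. Within each sex, the cut-off still orders patients correctly. Uneven splits cost some precision, but the male and female distributions overlap enough for a useful comparison.

I would expect higher adjusted odds of leakage in the low-index group, giving a low-versus-high odds ratio above 1. Its size will depend on how steeply risk falls and will tend to be somewhat optimistic with a Youden threshold chosen in the same sample, while its precision will depend mainly on the number of leaks.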